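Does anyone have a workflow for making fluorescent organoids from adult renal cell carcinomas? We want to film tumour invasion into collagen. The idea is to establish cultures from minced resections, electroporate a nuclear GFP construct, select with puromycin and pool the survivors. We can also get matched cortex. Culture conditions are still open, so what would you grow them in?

Your selection step identifies cells that took up a marker, whatever their origin. When the input contains several cell types, their relative growth before and after that bottleneck largely decides what the pool becomes. The medium is thus a second selection, and it can work against you.

Normal kidney cells from the resection can become just as green and puromycin-resistant as carcinoma cells. If they outgrow the tumour, your films will credit the cancer with the behaviour of ordinary epithelium.

From the first plating, use EGF at 50 ng/mL with no R-spondin1 or A83-01. Those two promote normal kidney organoids, and the tumours generally form without them. Don't drop EGF on the strength of a VHL mutation, because most lines still depend on it, for reasons that aren't understood. Confirm this on your material by subtracting factors individually from a rich recipe, with tumour and cortex in parallel. After two weeks, choose the omissions that lower only the cortex counts, then test them together over several passages. Finally, compare mutations and copy number with the original tumour, both before electroporation and in the selected pool.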